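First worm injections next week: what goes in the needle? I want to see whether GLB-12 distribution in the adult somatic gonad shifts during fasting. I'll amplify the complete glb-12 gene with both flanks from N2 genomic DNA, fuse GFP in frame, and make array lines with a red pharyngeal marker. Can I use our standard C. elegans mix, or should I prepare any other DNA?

Nearly everyone would start with the fusion, the marker and some filler DNA, and for your construct that is all it takes.

You would have extra PCRs to do if you were putting GFP alone, or a tagged cDNA, between those flanks. Such designs lose the native introns, without which the glb-12 flanks don't give somatic gonad expression from arrays. Adding the introns as separate fragments at 2–6 ng/µL gets those lines working. But you are amplifying the complete gene from genomic DNA, so the introns come along inside your construct.

Use a proofreading polymerase, sequence the fusion, and inject at your lab's normal concentrations. Pick progeny with red pharynxes and establish a few independent transmitting lines. Confirm green signal in the somatic gonad of fed adults, as you would for any new reporter. Then split age-matched animals from each line between fed and fasted plates and image them with identical settings. Comparing within a line keeps differences between arrays from looking like a fasting effect.

Go ahead next week with your standard mix.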